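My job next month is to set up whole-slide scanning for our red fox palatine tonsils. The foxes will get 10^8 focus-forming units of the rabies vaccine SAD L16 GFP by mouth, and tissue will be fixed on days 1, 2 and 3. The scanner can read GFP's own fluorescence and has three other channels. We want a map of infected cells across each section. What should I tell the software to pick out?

Green objects won't necessarily cover it. In this material some cells stain for viral nucleoprotein (N) with no detectable GFP, and the signal seems to tip toward N on days 2 and 3, going by images that haven't been quantified. A green map could have holes in it.

So I'll add an N antibody, detect on that channel and store each cell's GFP reading separately. That's workable, though I can't claim it's more accurate. Scan settings stay identical throughout, with thresholds from uninfected tonsil. I'll plot cell densities and the N-only fraction by day, adding cell-type markers if that fraction is large or climbing.

Why would a cell have N and no green? The cause isn't known. Perhaps N lasts in inclusion bodies while soluble GFP is lost sooner. Or these could be dead remnants, or phagocytes carrying antigen, which would inflate my map.

If N-only cells stay rare, I'll map by GFP. Otherwise I'll map by N where they're intact epithelial cells with inclusions, and put phagocytes and debris on a separate layer.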